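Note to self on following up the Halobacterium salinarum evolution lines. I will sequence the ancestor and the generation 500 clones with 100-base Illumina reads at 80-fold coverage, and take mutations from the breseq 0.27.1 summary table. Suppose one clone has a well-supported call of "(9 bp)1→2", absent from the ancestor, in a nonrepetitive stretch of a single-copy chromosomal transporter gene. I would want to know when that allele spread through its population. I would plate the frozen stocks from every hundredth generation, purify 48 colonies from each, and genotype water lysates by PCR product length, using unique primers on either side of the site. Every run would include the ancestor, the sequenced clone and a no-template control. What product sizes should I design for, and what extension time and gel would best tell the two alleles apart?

Read literally, “(9 bp)1→2” means that nine bases present once in the ancestor are now present twice, making the product nine bases longer. Eightyfold coverage and a unique site make sequencing error or mismapping unlikely. Halobacterium carries many chromosome copies, but colony purification should resolve most mixtures, and its cells lyse readily in water.

The length of the duplication bothers me, though. This organism has many active insertion sequences, which are a major source of its mutations, and several duplicate roughly eight to ten bases of their target on arrival. Such an event also leaves two copies of a short sequence, but with about 0.5 to 2 kilobases between them. My reads could not span that, and reads within the element would map to its copies elsewhere. Normally breseq reports mobile elements separately, which favours the literal reading, but recognising them depends on repeat annotation and resolved junctions. A summary line does not show me whether any read actually crosses both copies and both flanks.

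What would a hidden element do to my survey? With a few seconds of extension, the ancestral allele would amplify while carriers gave blank lanes. If I discarded those as bad lysates, a sweep would look like a rising failure rate. The sequenced clone would fail too, warning me of trouble without giving me a working assay. Allowing for the longer product costs only machine time.

I will therefore design a 100-base-pair ancestral product, allowing for a mutant product of either 109 base pairs or roughly 0.6 to 2.1 kilobases, and start with a three-minute extension. I am confident of the site, but not sure enough of the size to stake hundreds of colonies on it. Before plating, I will amplify the ancestor and the clone, run them on 1.5% agarose and sequence the clone's product. A large band means keeping those conditions, while a confirmed 109-base-pair product means screening with a 15-second extension and 10% polyacrylamide.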